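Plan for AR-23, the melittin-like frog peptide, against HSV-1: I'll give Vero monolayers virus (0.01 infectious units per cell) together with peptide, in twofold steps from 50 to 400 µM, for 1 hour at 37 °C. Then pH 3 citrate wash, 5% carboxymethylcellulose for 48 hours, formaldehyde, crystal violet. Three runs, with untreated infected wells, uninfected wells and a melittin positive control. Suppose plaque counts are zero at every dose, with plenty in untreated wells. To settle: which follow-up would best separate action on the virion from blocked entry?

Let's start with what a plaque needs: a living monolayer around it. AR-23, like melittin, is an amphipathic peptide that disrupts membranes, including mammalian ones. We'd expect such peptides to damage cultured cells at roughly a few to a few tens of micromolar. Our lowest dose is 50 µM and our highest is eight times that, so even if AR-23 is several times gentler than melittin, we are probably in the lytic range throughout.

Could the short exposure save us? Probably not, because lysis takes minutes, and washing won't restore dead cells. They will detach, leaving nothing in which plaques can form. Our controls could miss this: untreated uninfected wells never see peptide, and melittin can give zero plaques for the same reason. The peptide may well damage the viral envelope too, but these counts cannot show it.

So the likeliest reading is destroyed monolayers, and a mechanism experiment is premature. We should first check whether the treated wells are solid violet or nearly bare. Then we run peptide without virus through the identical procedure, from roughly 0.1 to 50 µM, measuring viability and monolayer integrity. If plaques still fall at harmless doses, the best follow-up is to preincubate concentrated virus with peptide, dilute it at least a hundredfold to an inactive peptide level, and titrate. We compare that with virus bound to cells at 4 °C, then warmed with peptide and citrate-washed. Loss that survives dilution indicates action on the virion, whereas inhibition only in the second arm points to entry.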